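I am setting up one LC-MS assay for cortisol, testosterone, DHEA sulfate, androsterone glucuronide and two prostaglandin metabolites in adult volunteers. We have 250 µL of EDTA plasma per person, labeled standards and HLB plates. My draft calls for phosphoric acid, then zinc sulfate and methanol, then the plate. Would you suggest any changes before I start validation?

Much of the steroid in plasma is protein-bound and can follow that protein into the pellet. Phosphoric acid can worsen recovery, so replace it with digestion. To plasma containing your standards, add 5 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, then shake at 37 °C for 15 minutes. Follow with 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Spin, and dilute the supernatant to 25% methanol for HLB. This advice has little independent confirmation, so compare raw peak areas from digested and undigested aliquots.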